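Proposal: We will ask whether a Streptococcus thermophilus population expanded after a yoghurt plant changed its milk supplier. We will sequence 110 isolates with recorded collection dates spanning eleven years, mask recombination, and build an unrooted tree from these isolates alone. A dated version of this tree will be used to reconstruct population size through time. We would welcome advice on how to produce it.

Review: One piece of this model's structure is unknown, and some software will decide it in advance. When that decision is wrong, a fit compensates through its remaining parameters, often without obvious complaint. Air pollution models behave this way: omit gas combustion from the list of sources, and more carbon is blamed on garbage burning, probably because shared chemical markers must be assigned somewhere.

Your counterpart to the source list is the root. A wrong one stretches some branches and squeezes others, and population size is inferred from those very timings. You could invent an expansion or miss one, and I can't predict which.

Please avoid root-to-tip rooting, as done by TreeTime or by rtt before node.dating. It treats related tips as independent and can misplace the root even under a strict clock. Estimate the root within the dating fit, using BactDating, treedater or LSD with root search enabled. For example, run `bactdate(tree, dates, model="poisson", updateRoot=TRUE)` on branch lengths expressed in substitutions. Then run DiagnoDating's posterior predictive check, with false discovery rate correction, before reconstructing population size.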